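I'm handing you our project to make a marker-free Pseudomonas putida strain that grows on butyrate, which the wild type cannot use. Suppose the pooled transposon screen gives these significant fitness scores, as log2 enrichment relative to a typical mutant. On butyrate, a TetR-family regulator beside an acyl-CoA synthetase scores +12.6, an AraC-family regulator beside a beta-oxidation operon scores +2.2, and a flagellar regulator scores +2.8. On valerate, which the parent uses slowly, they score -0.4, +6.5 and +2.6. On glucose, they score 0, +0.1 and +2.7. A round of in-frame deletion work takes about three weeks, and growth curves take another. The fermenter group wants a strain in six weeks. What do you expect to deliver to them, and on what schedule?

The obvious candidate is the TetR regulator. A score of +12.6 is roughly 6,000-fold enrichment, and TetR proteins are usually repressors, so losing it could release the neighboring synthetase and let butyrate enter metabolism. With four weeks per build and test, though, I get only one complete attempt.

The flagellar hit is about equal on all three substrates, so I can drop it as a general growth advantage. Can I drop the AraC hit too? It is neutral on glucose, so its +2.2 on butyrate is not that general advantage. It reaches +6.5 on an acid just one carbon longer, and its neighbors encode beta-oxidation. The simplest reading is that disrupting it frees enzymes that oxidize short acyl chains.

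Then why would it help so little on butyrate? The parent already gets valerate into metabolism, whereas butyrate may be stuck at activation while TetR is intact. By the same logic, a TetR mutant could activate butyrate and then oxidize it poorly. Its huge score does not exclude that, because slow growth is enough to sweep a pool in which almost nothing else divides. Each mutant carries one insertion, so the strain with both steps open was never in the screen.

With one attempt, I cannot wait for the singles to tell me whether to combine them. I will start the TetR deletion, the AraC deletion and the double together, aiming to finish in week three. In week four I will compare them with wild type on butyrate as sole carbon source, judging lag, rate and final density.

I expect to hand over the double in week five, with one week spare should its two edits take longer. If a single matches it, I will send the single.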